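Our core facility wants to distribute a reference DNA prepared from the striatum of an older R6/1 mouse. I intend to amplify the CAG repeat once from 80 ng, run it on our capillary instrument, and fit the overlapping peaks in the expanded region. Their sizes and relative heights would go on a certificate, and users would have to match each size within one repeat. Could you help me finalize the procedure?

A user could do everything correctly and still fail that certificate. Repeated amplifications of R6/1 striatal DNA preserve the regular spacing of the peaks, but their individual sizes and heights move somewhat, even at an input like yours.

Begin with six to eight separate 80 ng PCRs from the stock, all sized and fitted alike. See which peaks return, and calculate each one's standard deviation, s, for size and height. Single reactions, with periodic spot checks, are acceptable only if the peaks recur and s is far inside your tolerances.

Failing that, replication may give you usable values. Take three to five PCRs as a provisional minimum, each with its own run and fit, and increase to (s/d)² if your target standard error, d, demands more. Match the peaks, list their means, standard deviations and detection counts, and mark any that appear irregularly.

A user's single reaction will carry its full scatter however precise your mean is. Hold back the one-repeat limit, and set the acceptance ranges from the replicate data.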